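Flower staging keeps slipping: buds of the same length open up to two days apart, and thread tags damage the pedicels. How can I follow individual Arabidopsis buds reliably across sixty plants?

I'd stop tagging pedicels and identify each bud by its position on the primary stem, then use opening as time zero. Flowers open in sequence up the spiral, so their order is a more dependable guide than length.

1. Label each pot and stake the primary inflorescence loosely. Skip the first five or so flowers, which are often irregular, and work at a similar position on every plant.
2. Put a tiny dot of water-based acrylic paint on the stem just below the youngest open flower, and call that flower zero. Try the paint on a few spare plants first, and avoid solvent markers.
3. Photograph the apex from above with the pot label in view, and number the buds from oldest to youngest. Successive buds sit roughly 137 degrees apart, but the spiral can run either way, so note its direction for each plant.
4. Follow only two or three buds per plant, and check their identity against yesterday's image. Pedicels remain after the petals fall, so you can always recount from the dot.
5. Score daily at a fixed time, about two hours after lights on, since opening mostly happens in the morning. Use the Smyth stages: petals are level with the long stamens at stage 12, and the bud opens at stage 13. At a minute or two per plant, allow up to two hours and keep the same order.
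6. Hold temperature and watering steady, rotate trays and spread treatments across them, because warm or dry spots shift the timing.

If you need buds before opening, take the largest one or two closed buds with white petal tips just showing, which usually open within a day. For younger stages, dissect a few spare inflorescences to calibrate position against stage for each genotype.

If you only need matched flowers, it is quicker to snip off all open flowers and siliques one afternoon and collect the newly opened ones next morning. Avoid that for wound or ROS measurements, where the photographic map is safer.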